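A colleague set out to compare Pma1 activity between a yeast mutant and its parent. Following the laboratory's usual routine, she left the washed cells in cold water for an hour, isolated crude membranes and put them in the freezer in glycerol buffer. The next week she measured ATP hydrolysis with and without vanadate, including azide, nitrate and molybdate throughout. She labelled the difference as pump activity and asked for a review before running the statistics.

The comparison should wait, because neither sample may contain measurable Pma1 activity. Cells in water are starved of glucose, which lowers the pump's activity to about a fifth. Freezer storage roughly halves it again, even with glycerol. Vanadate can still produce a convincing difference by inhibiting oligomycin-sensitive ATPases that persist despite her three background inhibitors.

She should regrow both strains, harvest without starvation and run the assay as soon as the membranes are ready, with the parent serving as the positive control. Each preparation needs uninhibited wells, wells with 400 µM vanadate and wells with 40 µM oligomycin. Calling those rates T, V and O, she should report (T − V) − (T − O), provided neither strain carries an oligomycin-resistant transporter variant. Any value within replicate scatter is undetectable, and two undetectable values cannot show that the strains are alike.

The size of the storage loss is uncertain outside a narrow range of conditions. Before relying on the freezer again, she should split one preparation and compare its fresh and thawed activities.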